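Check pellet dispersal when settling and biofilm assays show no effect

In at least one strain of Photobacterium damselae that forms no detectable biofilm, expressing either of two surface adhesins makes centrifuged pellets disperse more slowly than empty-vector pellets. Neither protein detectably changes settling in standing cultures or crystal violet biofilm staining. If you stop at those two usual assays, you miss the effect.

Stronger binding between cells is a possible explanation, but it is unproven. The proteins could instead hold the pellet to the tube wall or change how it packs, so describe the result as resistance to dispersal.

When settling and biofilm assays are negative, measure pellet dispersal before concluding that a surface protein has no effect. Dilute late-exponential expressing and empty-vector cultures in growth medium to an OD600 of 0.5. Spin 5 mL of each in 15 mL tubes at 3,220 g for 5 minutes at 4 °C. With the pellets intact under their supernatant, roll the tubes at 33 rpm at room temperature. Read supernatant OD600 in triplicate at 0, 30, 45, 60, 90 and 120 minutes. A slower rise indicates slower dispersal. One workable analysis is to calculate the area under the curve for each of at least three independent experiments and compare strains by one-way ANOVA with Tukey's test.

As a quick check, fully resuspend each tube after the last reading and compare total OD600. If the totals match, treat a slower rise as resistance to dispersal. If they differ, resolve unequal growth, lysis or leftover clumps before interpreting the curves.

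Both proteins are trimeric autotransporter adhesins, expressed from a plasmid in a strain that otherwise lacks both genes. The pattern is unproven for other proteins (even in that family), other species and strains that naturally carry the genes, so allow for it there and run the assay. If the control pellet disperses at once or not at all, first try adjusting the spin and sampling times until it disperses gradually.

If the expressing pellets consistently disperse more slowly, report that the protein increases resistance to dispersal. If expressing and control pellets disperse gradually and alike, confirm that the protein reaches the cell surface, and then report no detected effect under these conditions.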